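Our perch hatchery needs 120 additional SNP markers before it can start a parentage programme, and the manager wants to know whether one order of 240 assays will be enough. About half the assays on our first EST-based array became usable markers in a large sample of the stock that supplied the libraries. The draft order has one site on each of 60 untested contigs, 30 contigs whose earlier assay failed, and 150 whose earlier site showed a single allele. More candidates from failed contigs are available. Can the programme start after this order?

Halving 240 suggests that the order just suffices, but this assumes that every contig has the same prospects.

A marker requires a working assay and a variable site. Its probability is therefore y = s × p, where s is assay success and p is the probability of polymorphism given success.

The term s depends largely on the genomic DNA under the oligos. An intron or hidden variant there spoils one assay but says little about a site elsewhere, or about p. A failed contig thus retains approximately the baseline yield, y₀.

The term p depends on the aligned reads, which neighbouring predictions share. Faulty reads or a rare haplotype can create several apparent SNPs together. Finding one monomorphic therefore lowers p for the rest while leaving s about the same. The argument gives the direction, and a provisional figure for the resulting yield is two-thirds of y₀.

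Adding over categories gives:

Expected markers = y₀ × (untried + failed + ⅔ × monomorphic).

The draft should deliver about 0.5 × (60 + 30 + 100) = 95 markers, so the programme should not be scheduled around it.

To improve it, classify all earlier results, separating polymorphic contigs and setting aside probable paralogues with heterozygosity above about 0.9. Replace monomorphic contigs with failed ones, avoiding the old oligo sites. Every six replacements gain about one marker. Prefer more than two minor-allele reads from different fish, including for hand-picked genes, but count on no particular gain from this untested filter, which favours common alleles. Even complete replacement only reaches 120 on average, so order extra assays.

The two-thirds factor is thinly supported, and short exons or dense polymorphism could make failure less local. Estimate s and p by category in a pilot, with binomial confidence intervals, and recalculate before promising a start date.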